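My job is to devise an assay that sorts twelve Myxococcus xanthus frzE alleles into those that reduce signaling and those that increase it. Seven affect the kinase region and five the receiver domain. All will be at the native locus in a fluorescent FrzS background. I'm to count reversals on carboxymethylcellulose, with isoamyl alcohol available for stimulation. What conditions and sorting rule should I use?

The easy rule would be that fewer events mean less activity. But these events are flips of a switch, and some of my alleles may remove negative control. With that control gone and the input high, flipping can cease, probably because the signal overshoots the range in which switching works. One low count could then have two opposite explanations.

The five receiver alleles are the obvious candidates, since that domain is inhibitory. If I screened at the wild-type plateau, near 0.15%, any that had lost inhibition would barely reverse, and I'd file them with the dead kinases. Yet below about 0.075%, the same strains would reverse more than wild type.

I'll therefore sort by whole curves, allowing for inversion. Every allele, plus wild type and a kinase null, gets 0, 0.03, 0.05, 0.075, 0.1 and 0.15%. To make low rates trustworthy, I'll follow each cell for at least 10 minutes at 15-second intervals and require FrzS to change poles.

Alleles that stay low throughout go provisionally under reduced signaling. Those that start high and then crash are candidates for increased signaling, and I'll combine each with a deletion of the amplifier FrzZ. If turning the pathway down brings reversals back at 0.15%, to about the rate of the frzZ deletion alone, I'll class that allele as overactive.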